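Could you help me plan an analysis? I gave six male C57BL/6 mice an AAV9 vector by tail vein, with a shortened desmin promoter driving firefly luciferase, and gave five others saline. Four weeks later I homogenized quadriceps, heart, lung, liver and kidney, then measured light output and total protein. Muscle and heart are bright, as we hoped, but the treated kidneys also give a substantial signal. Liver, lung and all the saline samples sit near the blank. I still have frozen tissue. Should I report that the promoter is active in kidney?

The usual approach is to credit activity above the controls to the reporter. Its weak point is that a tissue's own enzymes can sometimes act on the substrate. This matters with placental alkaline phosphatase reporters, because mouse kidney can retain high endogenous phosphatase activity despite an hour at 65 °C and L-homoarginine. Your reporter, however, is firefly luciferase. Kidney phosphatases do not make light from luciferin, and your saline kidneys are dark, so go ahead with the ordinary analysis.

1. Confirm that the readings fall within the luminometer's linear range. Dilute and reread any that exceed it.

2. Divide each sample's light output by the amount of protein in the well, using the same instrument settings throughout.

3. For each organ, calculate net activity as the treated mean minus the saline mean. Attach a 95% confidence interval, counting each mouse as one replicate.

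4. Keep kidney in the comparison with the other organs. If its interval lies above zero, report renal expression and give its size relative to quadriceps. There is no reason to demand special confirmation for this organ.

5. Use the frozen liver and lung to measure vector genomes by qPCR. Genomes without light output support restriction by the promoter. If genomes are absent, the promoter has not been tested in that organ.

6. State that the conclusions apply to AAV9 given intravenously at your dose, since other delivery conditions may reach other tissues.

Provided the interval bears out what you describe, you can write: "The construct expressed in skeletal muscle and heart, with additional expression in kidney under these delivery conditions." Dropping the kidney result would make your promoter look more selective than it is.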